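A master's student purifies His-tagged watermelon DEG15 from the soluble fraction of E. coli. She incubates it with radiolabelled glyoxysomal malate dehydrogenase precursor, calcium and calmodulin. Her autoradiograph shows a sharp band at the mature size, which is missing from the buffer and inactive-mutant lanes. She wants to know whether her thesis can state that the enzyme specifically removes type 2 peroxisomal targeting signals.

**1. Does the band justify that statement?**

No. This precursor's junction is so susceptible that unrelated proteases, and DEG15 acting as a general protease, also produce the mature form in vitro. The mutant lane establishes only which enzyme made the cut.

**2. Which experiment would decide?**

She should test radiolabelled thiolase and glyoxysomal citrate synthase precursors. She mixes 10 µL of each with 10 µL of fresh enzyme and incubates at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Both precursors must give discrete mature-sized bands absent from the negative controls. Weaker processing with chelators adds support.

**3. What if neither is processed?**

The batch fails, as soluble bacterial DEG15 may do even with calcium and calmodulin. The evidence is limited and these conditions are unvalidated, so she should check that plant-derived DEG15 dimer cuts her substrates, if she can obtain it. If batches keep failing, she should keep the criterion and test her construct by complementing a deg15 knockout plant.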